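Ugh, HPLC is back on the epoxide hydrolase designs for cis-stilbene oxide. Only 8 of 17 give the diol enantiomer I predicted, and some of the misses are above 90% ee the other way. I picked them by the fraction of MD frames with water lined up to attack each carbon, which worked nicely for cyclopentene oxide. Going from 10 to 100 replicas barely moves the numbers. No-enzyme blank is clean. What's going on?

Most likely your metric doesn't capture what controls selectivity for this substrate. Eight of 17 is chance, and the stability across replicas suggests a systematic error. MD samples the ground state, but the phenyl rings can clash with the water as it closes in at the transition state, and can stabilise ring opening depending on their orientation. Cyclopentene oxide has neither complication. Longer runs or new cutoffs are unlikely to help.

First check the labels: attack inverts the carbon, so opening at the S carbon gives the R,R diol. Verify that mapping in each design and confirm elution order with authentic hydrobenzoin, although a global swap would only give you 9 of 17.

Then I'd take the parent, three strong misses and three hits, covering both preferences, and compare transition state energies for both carbons. Use a DFT active site cluster of roughly 300 to 350 atoms with B3LYP-D3(BJ), or QM/MM. If that recovers the measured preferences, rank your shortlist this way, trusting direction more than exact ee. If it fails or costs too much, screen for ee directly, including designs your frame counts rejected.

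A less likely suspect is the starting pose, since 100 short replicas can all sample the same wrong binding mode. Redock those variants and run ten replicas from each distinct pose, counting frames only when the catalytic hydrogen bonds are also intact. If predictions follow the starting pose, compare transition states across poses, allowing for binding free energy.

This assumes a limonene epoxide hydrolase scaffold. In an alpha/beta hydrolase, aspartate opens the ring, so model that attack instead.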